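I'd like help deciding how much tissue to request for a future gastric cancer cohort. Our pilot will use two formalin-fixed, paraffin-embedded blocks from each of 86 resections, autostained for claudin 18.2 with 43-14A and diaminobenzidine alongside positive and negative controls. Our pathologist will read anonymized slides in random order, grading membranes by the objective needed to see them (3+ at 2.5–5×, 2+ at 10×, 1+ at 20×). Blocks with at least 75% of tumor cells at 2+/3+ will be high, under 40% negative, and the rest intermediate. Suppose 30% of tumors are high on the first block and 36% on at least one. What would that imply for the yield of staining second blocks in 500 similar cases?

Claudin 18.2 starts in tumor membranes, often in patches. Block selection leaves most of the tumor behind, and sectioning samples only a few micrometres of what remains. This is the loss that a second block is meant to reduce. Fixation holds the protein in place through processing, retrieval exposes the epitope, and detection turns it into an insoluble brown deposit. Poor fixation could weaken an occasional block, but routine processing and controlled autostaining are unlikely to rival regional differences in expression.

The deposit then becomes a visual estimate, and the estimate becomes a category. Scoring noise matters here because taking the higher of two readings gives borderline tumors a second chance. If the blocks are interchangeable, a six-point gain implies that about 12% of pairs disagree on high status. To explain all of that, the pathologist would have to reverse roughly one call in eight on equivalent slides. That is unlikely with one reader, an objective-based intensity rule and many tumors far from 75%, although a few borderline calls may contribute. Random order also prevents drift from favoring second blocks.

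Finally, the categories become a count. The gain represents only about five of 86 tumors, giving a rough 95% interval of 2–13%. This limits the precision of the forecast without biasing it.

For 500 similar cases, the expectation is 150 high on the first block and 180 on either, so second blocks would add about 30 cases, with a rough range of 10–65. Staining them only for the 350 initially non-high tumors gives the same yield, about 8.6% or one per 12 extra stains. One block alone would miss a sixth of the cases found with two. Requesting two blocks and staining sequentially is reasonable, with the added cases described as high in at least one sampled region.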